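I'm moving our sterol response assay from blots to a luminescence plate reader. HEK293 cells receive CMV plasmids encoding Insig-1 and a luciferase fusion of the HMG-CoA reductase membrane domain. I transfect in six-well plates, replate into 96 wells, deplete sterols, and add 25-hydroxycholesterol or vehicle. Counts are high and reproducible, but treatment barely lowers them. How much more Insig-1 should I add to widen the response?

Leave Insig-1 alone until you have turned the reporter down. Disposal also needs endogenous ER degradation factors, and CMV may be supplying more reporter than they can process. Additional Insig-1 cannot substitute for them.

1. Reclone the reporter behind a moderate promoter such as SFFV U3, and check that output falls in your cells. Merely diluting the CMV plasmid can leave individual cells overloaded.
2. Test 50 to 500 ng per transfection well at constant total DNA, alongside an unrelated luciferase fusion in the matching vector.
3. Compute (reporter treated / reporter vehicle) / (control treated / control vehicle). Adopt the smallest dose that reads reliably, in the range where lowering expression no longer lowers this value.
4. Now titrate CMV-driven Insig-1, choosing a dose that gives a sterol response while preserving the vehicle signal.
5. Verify by a chase that lost light reflects protein turnover.

Saturation is an inference from a different substrate, so let step 3 decide. If your original construct already gives the plateau value, you can keep it.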